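A materials scientist would naturally assume that the iron in a nanoparticle suspension is in the particles. After warm citric acid treatment, however, much may be dissolved or in fragments that barely heat in an alternating magnetic field. An iron assay counts it all, overstating particle mass. Totals generally mislead when unrecognised contributors are booked under the component of interest.

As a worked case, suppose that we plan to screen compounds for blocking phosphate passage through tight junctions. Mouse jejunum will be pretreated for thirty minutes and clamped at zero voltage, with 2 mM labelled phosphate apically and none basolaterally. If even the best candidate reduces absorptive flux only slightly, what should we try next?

Absorptive flux is also a total. Junctional diffusion corresponds to intact particles, and carrier transport to the other iron. Counting both overstates the flux available to block, so a good compound could be discarded. If junctions supplied a third, halving their permeability would lower the total by only a sixth.

Carriers can remain major contributors despite saturation and low expression. Jejunal flux is biased towards absorption at 2 mM, although symmetric at 70 mM. The next experiment should therefore reverse the same gradient, with its tracer, in matched tissue, both with and without compound. Where absorption exceeds reverse flux, assign the difference to active transport, and rank the candidates by how far they lower reverse flux divided by concentration.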